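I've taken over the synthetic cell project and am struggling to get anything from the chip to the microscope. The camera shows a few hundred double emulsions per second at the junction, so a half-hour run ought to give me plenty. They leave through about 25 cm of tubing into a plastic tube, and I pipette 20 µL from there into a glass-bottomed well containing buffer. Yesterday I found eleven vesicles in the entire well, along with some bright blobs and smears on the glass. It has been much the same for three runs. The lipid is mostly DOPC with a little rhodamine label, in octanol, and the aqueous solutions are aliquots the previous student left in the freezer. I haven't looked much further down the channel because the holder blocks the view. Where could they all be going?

Most are probably bursting between the junction and the tube. The bright blobs and smears are likely to be the octanol and lipid left behind. Half an hour should give around half a million objects, so sampling alone won't explain eleven.

Reposition the chip, or tape it to a plain stage insert, and follow the channel to the outlet. Where they disappear separates the likely causes:

1. If they burst or smear on the channel walls, suspect poor hydrophilic coating. Treat a fresh chip's outer and downstream channels with PVA, keeping it out of the inner and lipid channels.
2. If they burst as the octanol separates, check the inherited recipe. Without glycerol, 5% poloxamer 188 can rupture them at this stage. It works in some labs, so compare a small batch with one at 0.1% w/v outside, counting vesicles that retain an encapsulated dye.
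3. If they reach the outlet intact, suspect the exit hole and tubing. At 0.5 mm bore, yours holds about 50 µL, possibly much of your run. Collect directly from a 3 to 4 mm outlet well with a cut tip.
4. If they vanish on meeting buffer, suspect osmotic mismatch or bare glass. Remake the inherited solutions, including any surfactant, match osmolarities within about 10 to 20 mOsm, and block the glass with 1 mg/mL BSA for 30 minutes.

Before changing anything, focus up through the well to the meniscus, because survivors carrying octanol can float, and your pipette may have missed them in the tube too. Using 200 mM sucrose inside and matched glucose outside helps them sink once the oil detaches.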